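Conditions chosen for one reaction often permit others, whose products then confuse identification. In certain RNA sequencing libraries, an enzyme is meant to switch templates at the end of each RNA. It possibly does so at the end of a primer as well, which would explain byproducts that behave like real sequence tags.

In crystallography, a kinase added to phosphorylate a peptide probably also modifies the linker that tethers it. The linker can then sit where the peptide belongs and be modeled in its place. Both analyses go wrong by considering only the expected product.

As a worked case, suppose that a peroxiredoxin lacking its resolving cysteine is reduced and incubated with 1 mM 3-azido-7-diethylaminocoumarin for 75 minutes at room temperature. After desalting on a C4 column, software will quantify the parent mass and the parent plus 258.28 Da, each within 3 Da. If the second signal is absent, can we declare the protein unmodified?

This analysis likewise admits only one product from a reactive mixture. The thiol is the overlooked site, like the primer end or linker. Here, however, unlisted products would be missed altogether, so modification would read low and the search must be widened.

Millimolar azidocoumarin can modify this cysteine within an hour, without copper or alkyne, and loses N₂ in doing so. Add the resulting sulfenamide at +230.27 Da to the table, together with sulfur loss at −32.06 Da, distinct from dehydroalanine at −34.08 Da. Check that vehicle-only and thiol-blocked protein lack both new peaks. Finally, soften the source conditions. If the lighter species falls as the adduct rises, it is probably a fragment, and both should count toward modification.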